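Anyone imaging a biofilm would suppose that an intact specimen gives the truest picture. In Pseudomonas biofilms, however, intact DNA fibres keep fluorescent probes away from the messenger RNA they carry. The RNA seems absent until gentle digestion exposes it.

Amyloid researchers similarly take weak thioflavin T fluorescence to mean few fibrils. But amyloid-beta grown with a non-ionic amphipol can be full of fibrils and stay dim, possibly because this polymer shuts out the dye. In both examples, plentiful material escapes a reporter that must attach to it.

**Exercise**

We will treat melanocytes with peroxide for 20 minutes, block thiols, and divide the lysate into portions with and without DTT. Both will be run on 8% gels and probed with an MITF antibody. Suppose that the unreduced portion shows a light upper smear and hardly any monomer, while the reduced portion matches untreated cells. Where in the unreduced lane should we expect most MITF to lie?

**Solution**

The protein is being located by attachment of a reporter, after a treatment that can change its surface. Wherever attachment is hindered, an occupied position looks empty.

The antibody stands in for the probe or dye, and oxidised monomer for the overlooked RNA or fibrils. The cover is probably a reversible modification, still unidentified. Answering "in the smear" would overrate the complexes. The reduced portion is no help, because DTT both restores recognition and frees disulfide-linked protein.

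Expect most MITF at monomer size, in the apparently empty region, with a real minority in complexes. That expectation rests on qualitative evidence for MITF itself, as analogy cannot supply proportions.

To measure them, run a diagonal gel. Cut out an unreduced lane, incubate it in 500 mM DTT for 15 minutes at 65 °C, and lay it across a second, reducing gel. On the resulting blot, protein that was always monomeric lies on the diagonal, while protein freed from complexes lies below it. Using unsaturated signals, divide the freed protein by the sum of both.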